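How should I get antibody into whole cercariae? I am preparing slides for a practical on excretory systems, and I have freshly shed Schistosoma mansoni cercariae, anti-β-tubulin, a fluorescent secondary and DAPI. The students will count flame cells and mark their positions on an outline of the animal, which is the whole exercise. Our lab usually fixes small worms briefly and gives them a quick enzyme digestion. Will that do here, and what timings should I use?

Best answer: The usual way through the tegument is Proteinase K, and its drawback is that it can remove the very signal you want. In cercariae, that concern applies to nerves. Digestion impairs synapsin staining and often wipes out neural tubulin labeling, so anyone tracing the nervous system should leave it out.

Your students are scoring only flame cells. Their cilia stay bright after brief digestion, and losing the neural signal makes them easier to pick out. Go ahead with your usual approach.

1. Mix the suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water, and fix for 20–25 minutes.
2. Rinse in PBSTx, which is PBS with 0.3% Triton X-100. Let the animals settle between changes, or spin them for a few seconds.
3. Digest for 5 minutes in PBSTx containing 2 µg/mL Proteinase K and 0.5% SDS.
4. Post-fix in 4% formaldehyde for 10 minutes, then rinse in PBSTx.
5. Block for about 2 hours in PBSTx with 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
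6. Leave the animals in anti-β-tubulin overnight at 4 °C, then wash for more than 2 hours.
7. Apply the fluorescent secondary at 1:400–1:500 overnight at 4 °C. Wash, counterstain with DAPI and mount.

Look at one slide before the class to confirm that the ciliary tufts are distinct enough to count. You need neither a longer fixation nor a separate enzyme-free preparation for this exercise. If a student asks where the nerves are, explain that the animals have them but that these slides were prepared to show flame cells.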